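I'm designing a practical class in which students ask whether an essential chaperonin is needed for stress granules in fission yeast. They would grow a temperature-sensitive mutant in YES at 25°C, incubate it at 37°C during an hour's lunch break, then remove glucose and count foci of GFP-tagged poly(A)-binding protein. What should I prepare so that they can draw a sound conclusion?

Rehearse with wild type, starved with and without the lunchtime incubation, beside fed controls. In budding yeast grown in YPD at 25°C, an hour at 37°C alone inhibits the granules seen after 10 minutes without glucose. Whether fission yeast shares this behavior is an open question, but students could mistake a heat effect for a chaperonin requirement.

If heated wild type responds normally, keep your timetable. If its response stays weak, try a 10-minute shift, and adopt it provided wild type forms granules and a separate assay shows that the mutant protein is inactive.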